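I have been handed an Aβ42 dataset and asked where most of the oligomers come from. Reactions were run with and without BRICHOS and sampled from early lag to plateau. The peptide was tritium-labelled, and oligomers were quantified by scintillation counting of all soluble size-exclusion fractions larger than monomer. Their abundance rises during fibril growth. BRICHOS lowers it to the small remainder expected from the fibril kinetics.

Could BRICHOS be hiding oligomers from me? That would matter with a membrane-leakage readout, where a neutralised primary product looks as though it never formed. These measurements count labelled peptide, however, so a soluble oligomer registers whether or not it is active. The reduction also matches the kinetics, leaving no excess loss to explain. I will compare the reactions at their own half-times, fit production and decay as usual, and report that most recovered oligomer material comes from secondary nucleation. That conclusion concerns abundance, so I will make no claim about membrane damage.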